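A microscopist who finds an antibody fragment bound only to single subunits of the HIV envelope protein naturally assumes that it destroys the assembly. Yet more open assemblies can bind it and stay intact, so closed ones probably just conceal its site. In general, binding reports only what a probe can reach.

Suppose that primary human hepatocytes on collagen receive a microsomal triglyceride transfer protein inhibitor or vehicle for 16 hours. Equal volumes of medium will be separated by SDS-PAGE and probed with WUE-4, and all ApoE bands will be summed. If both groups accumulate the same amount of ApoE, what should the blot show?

The treatment may alter the target's form, and a form that is harder to reach looks rarer. Sialylated ApoE corresponds to the closed assembly, although obstruction by its sugars is unproven. This inhibitor is known to increase that form, so expect slower bands and a lower total, falsely suggesting reduced secretion.

Unfolding cannot help here, since WUE-4 under-detects sialylated ApoE even after denaturation. Divide each sample and incubate with broad-specificity neuraminidase or buffer for one hour at 37°C before adding SDS. Blot the pairs together and calculate each gain as digested signal over mock signal. For illustration, a treated-to-control ratio of 0.5, with gains of 2.2 and 1.1 respectively, corrects to 0.5 × 2.2/1.1 = 1.0.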